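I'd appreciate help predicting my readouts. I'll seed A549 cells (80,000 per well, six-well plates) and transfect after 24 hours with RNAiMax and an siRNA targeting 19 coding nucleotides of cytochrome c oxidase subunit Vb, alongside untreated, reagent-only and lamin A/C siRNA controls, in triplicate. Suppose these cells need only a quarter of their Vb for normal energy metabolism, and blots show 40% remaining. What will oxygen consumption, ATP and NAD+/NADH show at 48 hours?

I'll start with what each measurement responds to. Oxygen consumption mostly follows electron flow through cytochrome c oxidase, ATP reflects supply against demand with considerable glycolytic buffering in A549, and NAD+/NADH partly reflects how readily respiration reoxidises NADH. None reports Vb abundance directly. If a quarter of normal Vb is enough, 40% leaves capacity to spare.

I do wonder whether the blot's average could hide cells below that threshold. A mixture of untransfected and almost fully depleted cells could read 40% and still respire less. But A549 cells generally transfect efficiently with RNAiMax, and assembled oxidase turns over slowly. With roughly two doublings in 48 hours, dilution alone would leave about a quarter even after complete silencing. I therefore find widespread partial depletion more likely, with too few cells far below threshold to move the averages much.

Could the siRNA change metabolism even if Vb loss did nothing? Partial matches can repress other transcripts, and the lamin A/C control wouldn't reveal effects specific to this sequence. Those changes are usually modest, though, and would have to hit something limiting hard enough to shift well-buffered metabolism within two days. Nothing here suggests that. A small growth effect could lower oxygen use and ATP per well, but expressing them per viable cell removes it. I would look to a second siRNA or a resistant Vb rescue if an unexpected drop appeared, but I wouldn't predict one.

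On your assumption, I expect oxygen consumption per cell, ATP per cell and NAD+/NADH all to be essentially unchanged from the untreated, reagent-only and lamin A/C controls at 48 hours. The knockdown would be real but too shallow to limit energy metabolism, so the flat readouts would not mean that Vb is dispensable.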